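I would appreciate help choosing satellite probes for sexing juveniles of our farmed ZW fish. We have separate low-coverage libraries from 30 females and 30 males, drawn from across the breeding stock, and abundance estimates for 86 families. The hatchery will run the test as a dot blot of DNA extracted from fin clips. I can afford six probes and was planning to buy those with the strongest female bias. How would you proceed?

The standard approach is to rank families by their female/male abundance ratio, and its weakness is that a genome total says little about individual chromosomes. Autosomal copies can conceal a bright W block, and equal quantities can sit on different arms of Z and W. Someone choosing FISH probes should therefore save places for abundant families with no bias.

Your dot blot, though, measures the genome total itself. A W block swamped in the reads will also be swamped on the membrane, and position contributes nothing to the signal. Your individual libraries will also reveal whether a high average comes from one fish with an unusual autosomal array. Ranking by bias is right for this job.

1. Divide each family's read count by the library size for that fish, using the same quality filters throughout.
2. Divide the female mean by the male mean and sort from highest to lowest. Put families with no male reads at the top, provided they appear consistently in females.
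3. Plot the individual values for the leaders. Favor those with a clear gap between the lowest female and the highest male, since the hatchery must classify one animal at a time.
4. Order the best six. Where separation is similar, prefer the more abundant family, which should be easier to detect.
5. Spot equal amounts of DNA from adults of known sex that were not sequenced. Include a loading control and a dilution series to check that the signal is not saturated.
6. Set a cutoff for the cleanest probe, then test it blind on further known adults. Repeat any sample that falls close to the boundary.

Include a known female and male on every production membrane, and validate the cutoff again if you bring in new broodstock, because satellite amounts can differ among populations.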